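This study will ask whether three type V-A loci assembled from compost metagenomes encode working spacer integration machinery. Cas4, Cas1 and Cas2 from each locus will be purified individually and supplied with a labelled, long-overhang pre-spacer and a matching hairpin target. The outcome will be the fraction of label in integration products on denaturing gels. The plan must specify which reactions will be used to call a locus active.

The primary reaction will expose pre-spacer to 5 µM Cas4 alone for 30 minutes at 18 °C before Cas1, Cas2 and target are added. In Francisella novicida reconstitutions, Cas1 blocks Cas4 cleavage, so simultaneous mixing leaves active proteins without detectable product. Staging is the best bet for these relatives, and we will check it using cleavage assays with and without serially diluted Cas1, beside staged and simultaneous integration. Proteins will be combined where cleavage survives or requires Cas1. Claims of correct processing will require junction sequencing. No locus will be called inactive from simultaneous mixing alone.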